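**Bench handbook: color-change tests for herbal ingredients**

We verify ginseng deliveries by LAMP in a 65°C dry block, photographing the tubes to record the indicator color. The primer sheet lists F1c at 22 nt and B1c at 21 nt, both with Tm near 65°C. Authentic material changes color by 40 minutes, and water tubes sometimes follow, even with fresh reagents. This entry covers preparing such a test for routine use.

Both stem segments are longer than they probably need to be. They close by folding within a strand, and their extra bases may encourage primer side reactions. Reading the color earlier would leave those reactions in place.

1. Remove bases from the 5′ ends of F1c and B1c together, because shortening just one may leave more background. Keep all other sequences unchanged so that differences are interpretable.
2. Order pairs near 17 nt (57°C), 15-16 nt (52°C), 14 nt (47°C) and 12 nt (40°C). Include the shortest, since some assays only become clean there. Calculate Tm on the stem alone, allowing extra bases where AT content weakens pairing.
3. Check full-length FIP and BIP for dimers, as these are the most concentrated primers.
4. Photograph replicate positives and blanks every five minutes for 90 minutes. Test every pair, because neighboring lengths can behave quite differently.
5. Judge each pair by its worst blank, breaking ties on speed, since false color could pass a wrong ingredient. If all misbehave, choose another target region.
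6. Confirm with about 20 negatives and dilutions in root extract. These ranges rest on limited evidence, and our mix may shift them.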